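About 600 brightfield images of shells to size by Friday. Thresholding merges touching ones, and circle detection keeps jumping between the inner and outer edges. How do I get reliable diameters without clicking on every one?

Use circle detection only to find the centres, then measure the outer edge from radial intensity profiles.

1. Correct the background and run a Hough transform, with the minimum centre spacing just under one diameter.
2. Cast about 100 rays from each centre and take the outermost strong dark-to-bright edge within your expected radius range.
3. Fit a circle to those points with RANSAC (available in scikit-image), which rejects points on touching neighbours.
4. Discard poor fits and shells cut by the frame, then convert to micrometres.
5. Check about 30 shells by hand, then run the batch, saving outline overlays to skim.

If scripting would take too long, try Cellpose's pretrained model on ten images and calculate diameters from the mask areas.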